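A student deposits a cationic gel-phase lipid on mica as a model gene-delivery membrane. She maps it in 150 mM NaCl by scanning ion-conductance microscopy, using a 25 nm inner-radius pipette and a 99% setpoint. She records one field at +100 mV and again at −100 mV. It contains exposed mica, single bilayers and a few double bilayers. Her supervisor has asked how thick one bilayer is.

**1. Would the midpoint of her two mica-to-lipid heights answer the supervisor?**

No. Each height contains the difference in probe standoff between two unlike surfaces. Averaging would cancel this if the effect simply changed sign with voltage. Instead, standoff has a hump near zero charge, and whichever surface is more strongly charged still appears sunken after averaging.

**2. What can she learn by subtracting the heights?**

Thickness cancels, leaving an almost linear measure of charge contrast. For her settings, σ_lipid − σ_mica ≈ 5.8 × [h(−100) − h(+100)], with heights in nm and σ in mC/m². Every 2 nm of difference thus represents about 12 mC/m².

**3. How should she obtain the thickness?**

She should measure the rise from a single bilayer to a double one, after checking that this edge vanishes when the levelled, aligned scans are subtracted. Matching charges mean matching standoffs. Height above the mica itself requires atomic force microscopy at about 100 pN, or a simulated standoff correction, which gives an estimate that she should check independently.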